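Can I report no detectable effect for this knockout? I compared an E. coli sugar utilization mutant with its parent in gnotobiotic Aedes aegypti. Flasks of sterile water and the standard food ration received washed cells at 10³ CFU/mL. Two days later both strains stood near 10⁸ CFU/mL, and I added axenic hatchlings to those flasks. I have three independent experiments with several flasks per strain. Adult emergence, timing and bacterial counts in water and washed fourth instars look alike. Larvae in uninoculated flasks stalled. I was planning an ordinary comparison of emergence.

Emergence data like these reflect what larvae obtain from their food and from the bacteria they harbor and digest. Those bacteria were either grown elsewhere and added, or produced in the flask on the larval diet. When around 10⁸ CFU/mL are added straight from a rich culture, a defective mutant can support normal development, probably because the added cells bring nutrients with them. A negative result obtained that way needs repeating from a low inoculum.

Your flasks, however, began at 10³ CFU/mL. The population increased about 100,000-fold on the larval ration, so virtually everything the hatchlings met was made on that diet, with the mutant's pathway already missing. There was no large delivery of nutrients from broth. Go ahead with your planned comparison.

1. Tabulate adults, stalled larvae and deaths for each flask, listing pupal deaths separately. Use the number of hatchlings added as the denominator for adulthood.
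2. Fit a binomial mixed model with strain as a fixed effect and random effects for experiment and flask. Larvae sharing a flask are not independent replicates.
3. Report the strain effect with its confidence interval. The interval tells readers how large a reduction your data could have missed.
4. Summarize development time separately, since equal final emergence can accompany a delay.
5. Show the counts from water and washed larvae, which document comparable growth and colonization. Include the stalled axenic controls, which show that the food alone did not support development.
6. State the starting dose, the two days of growth on the diet and the density when larvae entered, so readers can see where the biomass came from.

If the interval excludes a reduction large enough to matter, conclude that deleting this gene has no appreciable effect on support of development under these conditions. Keep the claim to this diet and bacterial background. You do not need another experiment at a lower dose.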